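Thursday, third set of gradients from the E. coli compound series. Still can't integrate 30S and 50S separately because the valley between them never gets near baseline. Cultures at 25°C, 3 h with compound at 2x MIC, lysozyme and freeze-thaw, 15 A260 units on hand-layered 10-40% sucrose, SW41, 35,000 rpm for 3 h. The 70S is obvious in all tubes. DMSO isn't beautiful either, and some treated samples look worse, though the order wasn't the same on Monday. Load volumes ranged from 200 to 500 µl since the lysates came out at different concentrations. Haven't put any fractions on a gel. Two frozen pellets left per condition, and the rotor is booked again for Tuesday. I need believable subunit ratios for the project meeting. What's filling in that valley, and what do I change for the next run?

My best bet is overlapping 30S and 50S peaks from heavy, uneven loads and a short spin. Poor DMSO traces and a changing sample order both point to technique, though precursors or degraded ribosomes could contribute.

1. Before Tuesday, check whether the worst traces had the biggest load volumes. Run RNA from any leftover lysate or fractions on a gel. Smearing calls for fresh buffers and colder, faster lysis.
2. Use a gradient maker, or let all your layered gradients diffuse overnight at 4°C.
3. Lyse one pellet per condition in a small volume with RNase-free DNase, keeping the other in reserve.
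4. Load 4 to 5 A260 units in the same volume, 200 µl at most.
5. Spin at about 22,000 rpm for 16 hours at 4°C, sacrificing the larger polysomes. If your booking is daytime only, use 35,000 rpm for 5 to 6 hours.

If DMSO resolves but treated valleys stay filled, run those fractions on a gel. Intact 23S there suggests a large-subunit particle, which you should report as a separate area. Cell damage during 3 h at 2x MIC might also put material there, so before calling it a precursor, check that it appears after a brief treatment and is enriched in immature 23S by primer extension.

If nothing resolves, run spare lysate in 1 mM magnesium on 10-30% gradients. That gives total rather than free subunit ratios, and DMSO should show a 50S:30S area ratio near two.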